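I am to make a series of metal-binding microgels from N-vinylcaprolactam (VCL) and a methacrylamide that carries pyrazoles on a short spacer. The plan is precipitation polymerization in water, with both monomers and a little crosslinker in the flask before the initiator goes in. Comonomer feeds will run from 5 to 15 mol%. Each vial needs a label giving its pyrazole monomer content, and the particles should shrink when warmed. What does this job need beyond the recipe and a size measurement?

First I must measure the composition of the 15 mol% preparation. In aqueous batch polymerization with VCL, short-spacer pyrazole methacrylamides reach about twice their intended content, and at worst that feed gives pure comonomer. Those particles are still uniform spheres, so good sizing data won't justify my labels. An unchanged radius between 20 and 50 °C would point to missing VCL, but partly enriched particles still shrink.

I'll dialyze, dry and weigh a sample (m grams), then record its proton NMR spectrum in deuterated chloroform with a known amount of benzyl benzoate. After looking for poly(VCL) signals, I'll integrate a comonomer peak that overlaps nothing.

Comonomer moles are n = n_std × (I/H)/(I_std/H_std), where I is an integral, H its proton count and std the benzoate. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, with M the comonomer's molar mass. My fraction is n/(n + v).

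If it matches the feed, I'll keep the recipe. If it is higher, I'll switch to BPMA-L, a long-spacer bis(pyrazolyl) methacrylate that follows its feed across my whole range.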